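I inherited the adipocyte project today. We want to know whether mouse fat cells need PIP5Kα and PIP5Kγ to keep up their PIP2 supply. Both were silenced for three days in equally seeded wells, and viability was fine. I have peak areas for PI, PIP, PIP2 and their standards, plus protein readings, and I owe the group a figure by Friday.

My reflex is to plot everything over PI. But this knockdown might lower PI itself, masking lost PIP2 and making steady PIP look elevated. Evidence for that is sparse, so I'll compare PI over its standard within each experiment, consulting protein for input. Unless the confidence interval excludes a meaningful drop, I can't claim compensation. I could normalize to protein, but detecting a fractional change d needs about 16 × (coefficient of variation/d)² replicates per group. If I'm short, Friday's figure says "undetermined", and I'll run a 30-minute inhibitor titration, checking PI again.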